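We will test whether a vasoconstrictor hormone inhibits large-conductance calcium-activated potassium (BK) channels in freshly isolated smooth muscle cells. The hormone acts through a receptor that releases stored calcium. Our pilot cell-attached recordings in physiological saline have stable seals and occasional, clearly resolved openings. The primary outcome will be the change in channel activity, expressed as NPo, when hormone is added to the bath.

We will first hold cytosolic calcium high with 1 µM ionomycin in saline containing 1.8 mM calcium. Once activity plateaus, we will add hormone, maintaining ionomycin. Each patch's fractional inhibition will be 1 − NPo(hormone plus ionomycin)/NPo(ionomycin).

Comparison with rest could miss inhibition, because openings are scarce and the hormone's calcium rise stimulates the channels. Ionomycin supplies activity to inhibit and prevents that further rise, which we will verify by imaging. We will avoid removing calcium, since the inhibitory signaling may require it. Our estimates will apply to imposed high calcium only.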